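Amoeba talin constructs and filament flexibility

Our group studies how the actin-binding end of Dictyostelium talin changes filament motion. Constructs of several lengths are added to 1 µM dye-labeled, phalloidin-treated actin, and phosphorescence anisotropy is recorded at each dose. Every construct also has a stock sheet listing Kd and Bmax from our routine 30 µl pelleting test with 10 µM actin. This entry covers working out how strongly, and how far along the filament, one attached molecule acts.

1. Measure binding again at 1 µM actin, reproducing the optical sample's dye, phalloidin, buffer and temperature. Everything else depends on this. The stock sheet lists apparent constants that may not apply to dilute filaments, and assuming twice the true occupancy roughly halves both the effect per molecule and its estimated reach. Replication cannot expose a bias that all replicates share.

2. Include every construct, in 300 µl reactions. Close relatives can differ in whether their constants carry over, and the larger volume supplies the usual amount of actin.

3. Sample the complete dose range, and obtain v, bound talin per protomer, only from these pellets. Keep accounting for depletion, but never treat that as a substitute. Omitting it understates binding at low actin, whereas the danger here is overstatement.

4. Superimpose the stock sheet's prediction, because disagreement identifies earlier analyses that need revisiting. Agreement permits extrapolation for that construct and range. Apply no blanket adjustment, even to weak binders, since the discrepancy rests on little evidence and has no established mechanism.

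5. Calculate θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. This expresses the initial anisotropy r0 and final anisotropy r∞ as an amplitude of angular motion.

6. Fit both a straight line and θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat describe undecorated and saturated filaments. Only a clearly better curved fit supports cooperativity, because an extra parameter nearly always helps a little. Regard n, the protomers affected per molecule, as approximate.

7. Record maximal restriction, θ0 − θsat, alongside n. Their product sets the effect per molecule at sparse binding, so a single figure would confuse strength with reach.

8. Look for bundles, which also restrict motion. Use FRET between separately labeled filaments, and add turbidity because FRET can miss loose bundles. Include 20 mM MgCl2 as a positive control to show that both tests respond.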